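When you TRAP formalin-activated neurons in the mouse central amygdala, the control injection itself can add labeling. In male TRAP1 mice injected in the hind paw, saline alone raises labeling when 4-hydroxytamoxifen (4-OHT) follows two hours later. With a five-hour delay, saline labeling is near the unstimulated baseline, while formalin labeling remains well above it. Dosing early to match peak Fos therefore risks permanently labeling cells that respond to any injection. A one-hour delay probably shares this problem, though its size there is not established.

The early labeling may come from handling and needle puncture, or from mild pain caused by fluid in the paw. Formalin labeling likely persists because the amygdala stays active as sensitization develops. Whether early and late dosing capture different formalin-activated neurons is not established.

Early dosing is still right when the acute response to the injection is your target. Peak Fos timing also remains right for direct Fos staining with a saline control.

For hind paw injections in male TRAP1 mice, use five hours. In male TRAP2 mice injected in the right upper lip, formalin labels more cells than saline in all three subdivisions of the right central amygdala at four to five hours, so start there, although an advantage over earlier dosing is not established. The left side responds little. The sparse labeling after saline is highest in the capsular division, as it is after formalin, so that pattern alone does not show a formalin response.

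For other lines, injection sites or stimuli, or for females or oil vehicles, compare saline and your stimulus at your usual delay and at five hours against 4-OHT alone, using a few mice per group. Keep your delay if saline is already at baseline and your stimulus exceeds it. If only five hours meets both conditions, switch. If saline stays high at both delays, review your injection procedure or try a longer delay.

One workable preparation is 50 mg/kg of 4-OHT given intraperitoneally, freshly made at 5 mg/mL in saline with 5% DMSO and 5% Tween-80. One way to handle the mice is to habituate them to the injection posture for five days and inject without anesthesia. Always include a saline group at the same delay, and treat mice as the replicates.

Choose the delay for contrast over saline. For formalin, give 4-OHT about five hours later, which means 14:00 for a 9:00 injection.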